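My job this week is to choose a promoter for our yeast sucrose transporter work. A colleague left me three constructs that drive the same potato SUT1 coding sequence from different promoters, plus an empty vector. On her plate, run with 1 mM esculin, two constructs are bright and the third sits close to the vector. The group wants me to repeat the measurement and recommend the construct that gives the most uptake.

Fluorescence builds up in these cells according to how many carriers reach the surface and how fast each one runs. The fraction of top speed is S/(Km + S), where S is the esculin concentration. A nearly blank strain would make me question the concentration if it carried a low-affinity protein such as SUT4. Those can work yet vanish into background at 1 mM, and I would then try 8 mM at pH 5.

All three constructs here encode potato SUT1, however. It has high affinity, with a sucrose Km near 1 mM, and swapping promoters changes its abundance without changing the protein. The bright strains already show that this very carrier is detectable at this dose. I'll stay at 1 mM.

1. I'll grow independent transformants of each construct alongside the empty vector.
2. I'll dissolve the esculin in 25 mM citrate near pH 3, which suits potato SUT1, and leave out extra calcium because high levels inhibit it.
3. Each pellet will get 200 µL and shake for 60 minutes at 30 °C.
4. I'll spin the cells down at 1,300 × g for five minutes and give them two 200 µL buffer washes.
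5. I'll excite at 367 nm, read at 454 nm, divide by OD600 and subtract the vector value.
6. For the leading construct, I'll confirm that 20 mM sucrose during uptake cuts the signal more than glucose or sorbitol added separately.

Assay conditions have transferred between labs with mixed success, so I'll check that the separation and order hold on a second day. If they do, I can take the ranking at face value. The dim construct supplies little working transporter under these growth conditions, and I'll recommend the one that is consistently brightest.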